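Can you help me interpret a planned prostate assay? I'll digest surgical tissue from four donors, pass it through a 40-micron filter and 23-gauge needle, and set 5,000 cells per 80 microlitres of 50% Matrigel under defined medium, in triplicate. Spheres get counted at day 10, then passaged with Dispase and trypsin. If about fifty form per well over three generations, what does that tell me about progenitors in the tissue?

Your count depends on each sphere having one founder, so I would first consider clumping. At 5,000 cells in 80 microlitres, cells sit roughly 250 micrometres apart, over ten cell diameters, and set Matrigel greatly restricts their movement. Fifty growing spheres have ample room, so aggregation or fusion is unlikely to produce most of them. Doublets can survive the filter and needle, but a doublet containing one progenitor still counts as one. Check the suspension at each plating, let the gel set promptly, and use a size threshold that excludes small clumps.

The other issue is which cells survive and grow. Digestion loses cells, and these conditions generally favour basal epithelial cells over luminal ones. That could shift the frequency severalfold relative to intact tissue, although it would not explain away repeated sphere formation.

Fifty spheres from 5,000 cells means that about 1% of your plated cells are sphere-forming under these conditions. Assuming you reseed 5,000 cells each time, holding that rate over three generations is good evidence that the tissue contains a minority of progenitor-like cells that proliferate and self-renew in culture. The steady rate suggests that spheres regenerate a few founders alongside many cells that do not form spheres. Report it for each donor as sphere-forming efficiency, since the exact frequency in the tissue may differ. Claiming multipotency would also require evidence of basal and luminal differentiation or gland regeneration.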